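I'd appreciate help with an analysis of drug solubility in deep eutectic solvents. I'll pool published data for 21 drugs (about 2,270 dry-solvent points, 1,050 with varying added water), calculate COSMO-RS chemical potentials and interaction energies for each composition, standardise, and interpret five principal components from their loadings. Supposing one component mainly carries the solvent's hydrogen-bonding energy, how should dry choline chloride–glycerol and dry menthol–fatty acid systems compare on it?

The obvious expectation is that the two families separate, with choline chloride–glycerol towards the stronger hydrogen-bonding end. Glycerol has three hydroxyl groups, choline adds another, and chloride is a very strong acceptor. Menthol and a fatty acid each carry just one polar group on a large hydrocarbon framework. They form good hydrogen bonds, but fewer per mole, so their calculated hydrogen-bonding energy should be less negative.

What might undo this is the water. Nearly a third of your points contain it, and because its molar mass is so low, a modest addition by weight is a large mole fraction. The component could therefore partly track water content. To make the two dry families look alike, though, water would have to produce a spread in hydrogen-bonding energy that dwarfed the difference between them. That is unlikely on a molar basis. As a rough count, water forms up to two hydrogen bonds per molecule when each bond is counted once, glycerol up to three, and menthol or a fatty acid about one. Wet mixtures should thus fall broadly within the range spanned by the dry solvents, often near the polyol systems. Standardising rescales that variable without changing the order, and you have supposed that it dominates the component.

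When reading the plot, remember that a component's sign is arbitrary and that stronger bonding means a more negative energy. If the signed energy has a positive loading, choline chloride–glycerol will have the lower scores, and if the loading is negative, it will have the higher ones.

The straightforward reading holds. Dry choline chloride–glycerol should lie on the strongly hydrogen-bonded side and dry menthol–fatty acid systems well towards the weak side, with some spread within each family from molar ratio, temperature and acid chain length.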